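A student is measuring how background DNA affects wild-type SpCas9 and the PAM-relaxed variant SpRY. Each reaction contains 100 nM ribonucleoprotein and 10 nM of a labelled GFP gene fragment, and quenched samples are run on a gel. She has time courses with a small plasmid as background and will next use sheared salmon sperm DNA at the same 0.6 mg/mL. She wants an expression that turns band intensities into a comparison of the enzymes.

Let Y be cut signal divided by total signal. If a fraction A of the target reacts with rate constant k, then dY/dt = k(A − Y), giving Y = A(1 − exp(−kt)). Two reacting populations give

Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)).

A competitor can therefore lower rates, amplitudes or both. Dividing by the endpoint cancels any shared loss of amplitude.

That loss matters here. Equal masses offer similar PAM counts, yet sheared genomic DNA can inhibit far more than plasmid. At her dose, expect wild-type's fast rate to change little further while its amplitude falls to roughly a fifth. SpRY may give no product, and when A approaches zero, k cannot be determined. Sequence diversity or fragment ends may be responsible, but the cause is unsettled, so the working dose must be measured.

She should titrate each DNA separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, adding enzyme last and sampling from seconds to two hours. She should report freely fitted amplitudes alongside rates, compare enzymes where both give product, and record flat curves as detection limits.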